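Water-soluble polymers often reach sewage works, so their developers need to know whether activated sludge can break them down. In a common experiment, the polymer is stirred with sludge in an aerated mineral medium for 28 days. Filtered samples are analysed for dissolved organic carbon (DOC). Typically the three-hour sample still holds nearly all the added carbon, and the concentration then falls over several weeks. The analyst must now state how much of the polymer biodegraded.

The decline establishes only removal. The three-hour sample detects rapid sorption of the starting polymer, but fragments released later may stick to sludge or glass, greatly inflating apparent biodegradation. Before claiming biodegradation, measure oxygen uptake and DOC in the same sealed bottles with CO₂ traps, using 100–500 mg/L sludge solids and 2.5–4 mg solids per mg test carbon. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand. Biomass growth explains a modest shortfall against DOC removal. A large gap, with oxygen below 60%, suggests removal without mineralization. Base the conclusion on oxygen.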